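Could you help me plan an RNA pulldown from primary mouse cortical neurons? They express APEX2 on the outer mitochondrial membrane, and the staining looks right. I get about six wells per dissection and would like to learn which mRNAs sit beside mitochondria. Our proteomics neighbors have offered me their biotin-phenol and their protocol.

Order biotin-aniline and start at 5 mM. Protein protocols generally call for 0.5 mM probe, which would cost you precious RNA. Simply using ten times more of their biotin-phenol would bring in many off-target molecules, whereas concentrated biotin-aniline boosts yield and stays selective.

That advice rests on HEK293T cells, so spend your first dissection comparing 0.5 and 5 mM. Include a probe-only viability well. I would expect little toxicity, but neurons may differ.

After 30 minutes of loading at 37°C, give 1 mM peroxide for 10 seconds. Stop with three changes of 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Isolate RNA straight away, digest the DNA and bind to streptavidin.

Use RT-qPCR of input and eluate to follow a known mitochondrial-surface mRNA and nuclear Malat1. Go ahead at 5 mM if you recover more target with an undiminished target-to-Malat1 recovery ratio.

For sequencing, treat cytosolic APEX2 neurons the same way, since omitting peroxide provides no spatial reference. Choose your threshold by ROC analysis of known positives and negatives, and check new candidates with single-molecule FISH.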